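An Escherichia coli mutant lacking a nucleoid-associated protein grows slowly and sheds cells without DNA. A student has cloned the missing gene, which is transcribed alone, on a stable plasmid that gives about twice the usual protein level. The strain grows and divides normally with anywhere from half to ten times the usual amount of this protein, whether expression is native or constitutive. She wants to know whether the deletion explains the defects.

A complemented strain's phenotype reflects both the function supplied and any harm from supplying it abnormally. With Pseudomonas aeruginosa parB, where deficiency and excess both disturb segregation, added copies can fail despite normal-looking blots, so causation is tested by restoring the native locus.

Here, twofold expression lies well inside the tolerated range, and native regulation is unnecessary. The harm term drops out, leaving ordinary complementation as the right test. Compare the plasmid-bearing mutant with mutant and parent carrying empty vector, matching medium and growth phase. Recovery of growth and segregation implicates the deleted gene.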